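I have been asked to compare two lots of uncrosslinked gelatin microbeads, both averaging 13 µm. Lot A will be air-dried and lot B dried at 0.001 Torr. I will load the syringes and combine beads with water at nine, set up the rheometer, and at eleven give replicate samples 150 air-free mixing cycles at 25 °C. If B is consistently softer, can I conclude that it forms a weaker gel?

Larger beads would be the obvious explanation, but the diameters match. What catches my eye is the unequal drying, since a powder that wets late can look weak after a short spell of mixing. High vacuum does slow these beads' hydration, and with immediate mixing they probably receive much of their shear before they can bond.

That explanation needs beads that are still taking up water when I start pumping. Mine will have sat in it for two hours, and one hour is the normal allowance for vacuum-dried powder. Once the beads are hydrated, the drying route matters little for stiffness.

I will run the comparison as planned. A gap well beyond the replicate scatter would mean that B forms a weaker gel under these conditions, though it would not tell me why.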